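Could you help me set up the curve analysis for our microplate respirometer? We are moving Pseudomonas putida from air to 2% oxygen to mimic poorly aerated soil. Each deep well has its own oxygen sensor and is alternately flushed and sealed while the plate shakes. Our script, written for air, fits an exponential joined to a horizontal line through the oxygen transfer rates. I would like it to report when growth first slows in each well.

At 2% oxygen, each sealed well holds a tenth of its usual reserve. Headspace oxygen can fall appreciably during closures and across cycles as respiration rises, weakening the driving force for transfer. Expect hours of rounding before the plateau, which your script's corner cannot represent. Plot the logarithm of the rate against time, fit only the straight section, and report the first sustained departure below it. Depletion is a likely but unproven cause, and the evidence comes from limited flask work, so inspect your raw oxygen traces and compare with air.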